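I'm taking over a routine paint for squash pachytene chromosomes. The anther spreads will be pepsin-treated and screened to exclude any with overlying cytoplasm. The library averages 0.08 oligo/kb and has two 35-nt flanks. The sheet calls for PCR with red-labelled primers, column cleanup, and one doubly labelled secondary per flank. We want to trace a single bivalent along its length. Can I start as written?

With meiotic material everyone asks about cytoplasm blocking the probe, but the screening already excludes those slides.

What catches my eye is that the reagent list follows the library's design, although an intervening step changes its composition. Making a second strand doubles the kinds of sequence present. Unless the detectors double too, half the places that could hold a label never get one, and nothing announces the omission because the other half still work.

For this paint, the overlooked places are the flanks' reverse complements. They'll arrive on the bivalent with the rest of the PCR product and remain unoccupied. My upper limit drops from five dyes per strand to an average of three. On a long, extended chromosome, I suspect that I'd lose the trail wherever the oligos thin out.

I'll amend the sheet to four secondaries, so that both flanks of either strand have a partner. That means both flank sequences and both reverse complements, shortened to 33 nt on the genomic side and red at each end. About 1 µL of a 10 µM premix goes in with 1 µL of probe, in 18–20 µL altogether, for joint denaturation and a night at 37°C. Some may anneal to one another. That doesn't erase the advantage on cucumber mitotic spreads, but squash pachytene is a different preparation. Before committing the best slides, I'll photograph zero, two and four secondaries with fixed settings, and go ahead with four if they show the sparsest arm best against background.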